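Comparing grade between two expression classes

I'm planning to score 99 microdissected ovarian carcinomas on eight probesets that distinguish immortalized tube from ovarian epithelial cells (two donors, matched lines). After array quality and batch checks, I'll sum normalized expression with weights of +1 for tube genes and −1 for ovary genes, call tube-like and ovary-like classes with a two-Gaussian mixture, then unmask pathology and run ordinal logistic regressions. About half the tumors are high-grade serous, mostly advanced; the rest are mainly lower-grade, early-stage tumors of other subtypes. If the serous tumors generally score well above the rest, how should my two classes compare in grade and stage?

A high-grade serous cell typically retains a tubal, Müllerian expression program as it divides and spreads. After excision it experiences ischemia until preservation, which induces stress transcripts but is unlikely to reverse a lineage score over ordinary handling times. Microdissection removes most of its stromal neighbours, so the measured signal should largely reflect the carcinoma cell's state in the patient.

One concern is that the mixture model will impose two classes even on a continuous score, making the associations depend on the cutoff. However, the cutoff is chosen without pathology, and the serous tumors, about half the sample, generally score well above the rest. Moving the boundary would reassign a handful of intermediate tumors and alter the odds ratios. Erasing the association would require a very lopsided split or extensive overlap, neither of which is likely given that separation.

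The other concern is interpretation. A cell may express these genes because of its origin or because of differentiation acquired later, and subtype, grade and stage travel together in this cohort. That limits the explanation without changing the expected comparison.

The tube-like class should therefore contain most of the high-grade serous tumors and show clearly higher grade and more advanced stage, with ordinal odds ratios above one for both. The ovary-like class should be mainly lower-grade, earlier-stage tumors of other subtypes. Both associations will probably shrink substantially after adjustment for subtype, and they would not by themselves establish cell of origin or an independent effect on aggressiveness.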